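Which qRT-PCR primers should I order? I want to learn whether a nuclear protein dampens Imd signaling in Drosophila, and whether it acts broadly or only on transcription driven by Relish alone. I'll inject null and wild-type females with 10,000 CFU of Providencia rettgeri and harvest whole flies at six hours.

You need to detect overshoot while two pathways are strongly engaged. Overshoot can vanish in a readout that is already full, or in one that both pathways supply. This bacterium activates Toll as well as Imd, so a poor choice could make your protein look inert.

Order Attacin D (AttD) as the primary target. Under your conditions it can uncover lost Imd inhibitors that Diptericins miss completely, possibly because they are maximally induced.

Add Defensin. Its inputs depend on the stimulus: Imd alone with Listeria, but Imd plus Toll with your bacterium, where it can overlook a Relish-only repressor. Relative to infected wild type, a rise in both transcripts would fit general restraint, while a rise in AttD alone would hint at selectivity.

Since this pattern isn't seen in every lab, include unchallenged flies and a pirk mutant, which should raise both transcripts after infection.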